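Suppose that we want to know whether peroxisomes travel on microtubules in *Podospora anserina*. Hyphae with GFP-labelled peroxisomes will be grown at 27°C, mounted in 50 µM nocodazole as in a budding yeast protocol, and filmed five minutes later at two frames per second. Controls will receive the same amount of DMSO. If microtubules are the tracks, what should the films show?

Solvent effects are the usual concern, but the matched controls cover them. Less obviously, a treatment strength established on one target is being allowed to decide whether another responds. Targets have different thresholds, and one that is merely less sensitive can look wholly indifferent. An antibody that recognises a receptor variant on donor immune cells, for instance, can barely stain engineered cells carrying that very variant, probably because they display less of it.

Here the borrowed strength is the yeast dose, and the possible weak responder is the fungal microtubule bundle. If bundles persist, peroxisomes may keep travelling along them. The films could then resemble the controls, and we would wrongly call the transport microtubule-independent.

In *Podospora*, bundles can survive even 175 µM, and immediate, nearly complete depolymerization can take about 350 µM. The reason is unknown and laboratories' results are mixed, so check your own hyphae first. Make a 33 mM stock in DMSO (10 mg/mL), and mount a tubulin-GFP strain in a roughly twofold series from 30 to 350 µM. The top dose takes 10.5 µL per mL of final medium, with about 1.1% DMSO in its control. Film peroxisomes at the lowest dose that clears bundles within five minutes.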